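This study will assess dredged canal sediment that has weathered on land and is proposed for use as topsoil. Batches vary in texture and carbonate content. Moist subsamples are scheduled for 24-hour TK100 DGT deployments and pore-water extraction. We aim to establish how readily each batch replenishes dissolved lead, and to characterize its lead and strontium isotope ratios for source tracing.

We will add Chelex samplers under identical conditions and use their R = cDGT/csolution as the resupply endpoint. TK100 releases protons that appear to mobilize sorbed Pb. In soils, this can multiply R by about three to ten, especially where buffering is weak, and the paired samplers will show the excess in our material. Any unpaired TK100 value will be reported uncorrected as an upper bound, even below 1.

TK100 will supply the Sr and isotope data. Because canal sediment may mix Pb sources, we will check that Pb isotope ratios agree between resins.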